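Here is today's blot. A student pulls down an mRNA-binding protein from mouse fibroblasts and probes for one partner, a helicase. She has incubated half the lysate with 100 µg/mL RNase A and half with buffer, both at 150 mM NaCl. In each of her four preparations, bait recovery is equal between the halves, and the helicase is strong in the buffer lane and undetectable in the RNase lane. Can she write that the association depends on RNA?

A hasty verdict of "inconclusive, the salt was too low" would throw away a perfectly good answer. Remember when that objection applies. Some mRNA-protein particles seem to be packed so tightly at 150 mM that RNase A cannot reach the connecting RNA. A partner then survives digestion and passes for RNA-independent. Faced with such a survivor, you would also digest at 450 and 600 mM, each with its own enzyme-free control.

But look at her helicase. It has already gone. Whatever RNA held it was evidently within the enzyme's reach, so there is no protection for extra salt to overcome.

She can therefore do the usual calculation. She divides helicase signal by bait signal in each lane, then divides the treated value by the untreated one. Her retention is close to zero. Equal bait recovery rules out a failed pull-down, and the buffer lane shows that the association survives incubation alone. So yes, she should report that the helicase associates with her protein in an RNA-dependent manner, and move on.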